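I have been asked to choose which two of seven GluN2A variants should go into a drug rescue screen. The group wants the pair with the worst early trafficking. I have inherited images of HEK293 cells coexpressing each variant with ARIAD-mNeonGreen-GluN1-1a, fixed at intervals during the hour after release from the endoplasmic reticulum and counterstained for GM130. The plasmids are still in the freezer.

The partner subunit is GluN2A, which changes my plan. Unlike GluN3A receptors, these can reach the surface without visible Golgi buildup, so ranking by GM130 overlap could mean choosing on noise. I'll repeat the release for 60 minutes, fix, and stain unpermeabilized cells with anti-mNeonGreen. My score will be background-subtracted surface stain over native green fluorescence, relative to released wild type, and the lowest two go forward. Findings vary between labs, so I'll first check that our wild type surfaces only with ligand while its Golgi curve stays level.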